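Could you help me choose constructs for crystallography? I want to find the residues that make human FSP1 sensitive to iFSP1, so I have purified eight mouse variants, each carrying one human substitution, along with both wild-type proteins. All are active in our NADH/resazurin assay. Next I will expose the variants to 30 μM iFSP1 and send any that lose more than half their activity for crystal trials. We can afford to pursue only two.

That cutoff could select all eight, because unmodified mouse FSP1 can itself lose about 70% of its activity at 30 μM. Its resistance in cells does not fully carry over to this assay. First, measure dose-response curves for both wild types under identical conditions. Expect IC50 values of roughly 13 μM for mouse and 0.3 μM for human, though these estimates need your confirmation. Compare the variants at the geometric mean of your values, around 2 μM. Titrate those reproducibly inhibited beyond the wild-type mouse range, and crystallize the two shifted furthest toward human.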